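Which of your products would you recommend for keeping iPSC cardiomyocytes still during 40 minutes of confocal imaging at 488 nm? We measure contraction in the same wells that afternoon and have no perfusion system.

I don't have a product line of my own, but I'd choose para-aminoblebbistatin, a myosin inhibitor that stops movement while largely sparing calcium transients. Avoid ordinary blebbistatin, which is fluorescent, phototoxic and inactivated under blue light.

You can wash it out by hand, but test recovery on spare wells first:

1. Record baseline contraction.
2. Add 10 µM for 15 to 30 minutes at 37 °C, increasing toward 25 µM or above only if movement persists. Include wells with matched DMSO.
3. Image at low laser power with temperature and pH controlled.
4. Wash gently three or four times with warm medium, five minutes each, without letting the monolayer dry.
5. Allow about two hours in the incubator, then compare contraction amplitude and kinetics with baseline and vehicle wells. Beating can return before full strength does.

Para-nitroblebbistatin is a good photostable alternative, though less soluble. BDM at 10 to 20 mM washes out quickly, but alters calcium handling and ion channels, so reserve it for structural imaging.

If your schedule allows, measure contraction first and image afterward, which removes the recovery concern altogether.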